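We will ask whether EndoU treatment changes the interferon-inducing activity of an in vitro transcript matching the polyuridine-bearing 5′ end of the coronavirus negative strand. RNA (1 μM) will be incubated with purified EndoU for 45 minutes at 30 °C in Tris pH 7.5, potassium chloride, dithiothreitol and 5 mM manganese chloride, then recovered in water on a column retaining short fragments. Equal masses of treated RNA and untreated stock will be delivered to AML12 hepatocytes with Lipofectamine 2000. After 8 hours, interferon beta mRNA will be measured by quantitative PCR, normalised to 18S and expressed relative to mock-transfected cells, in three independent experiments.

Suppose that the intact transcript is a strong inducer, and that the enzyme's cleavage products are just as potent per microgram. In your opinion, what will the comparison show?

The obvious expectation is that both preparations will induce interferon beta strongly and about equally. Equal masses are delivered, the column retains the short products, and those products are assumed to be as potent as the intact transcript.

The difference in handling could undo this, since only the treated RNA meets manganese, which can sensitise cGAS–STING signalling and so raise interferon independently of cleavage. That would require an appreciable amount to reach the cells. However, the column washes remove free salts, and the eluate is then heavily diluted in medium. Even if the RNA kept one manganese ion for every ten nucleotides, a microgram in a millilitre would supply only roughly 0.3 μM, well below the tens to hundreds of micromolar generally used to stimulate cells. Any residual enzyme would merely generate more of the equally potent products.

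The straightforward reading holds. Both groups should show interferon beta mRNA far above mock-transfected cells, with a treated-to-untreated ratio near one, within the scatter of the three experiments.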